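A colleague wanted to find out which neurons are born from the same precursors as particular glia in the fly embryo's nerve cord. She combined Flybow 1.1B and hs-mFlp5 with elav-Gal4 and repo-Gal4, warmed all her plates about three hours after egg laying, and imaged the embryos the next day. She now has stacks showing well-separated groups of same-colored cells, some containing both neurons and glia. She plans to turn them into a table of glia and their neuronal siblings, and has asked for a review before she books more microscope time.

Most people would begin as she did, with one early shock, hoping to switch colors in the neuroectoderm so that all descendants inherit them. However, recombination appears to occur after a neuroblast delaminates, often after its first division. Her schedule therefore undersamples late-delaminating neuroblasts, including NB6-4, which makes glia. More imaging on that schedule will mostly repeat what she has.

The main change I recommend is a separate cohort shocked at stage 11.

1. Collect eggs for one hour at 25°C and set up two cohorts, each to be shocked once.
2. Shock one at stages 5–8, about 2.5–3.5 hours after laying, and the other at stage 11, about 6–7 hours after laying.
3. Use sealed agar plates in a 37°C bath, starting at 28 minutes and adjusting until clones are separable.
4. Curb further recombination at 14.5°C, for 16–18 hours in the early cohort and 20 hours in the late one. Brighten the fluorescence at 25°C for 5.5 and 2 hours, respectively.
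5. Image live at stages 16–17, with the default GFP for orientation. Keep repo-Gal4, since it strengthens glial labeling.
6. Identify clones by position and axon paths, and tally them by lineage and cohort. If one stays scarce, move the shock toward its delamination time.

She should describe early lineages from the early cohort, because they have already produced several progeny by stage 11. Even then, a cell lacking the clone's color may still be a sibling. An NB1-1 clone, for instance, will probably lack its first-born neurons, aCC and pCC. Each table entry needs checking against dye-labeled reference lineages, and a complete sibling list requires DiI labeling of single neuroectodermal cells.

The recombination timing is inferred from which clones appear, and these windows may still miss lineages. Her tally will show where gaps remain.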